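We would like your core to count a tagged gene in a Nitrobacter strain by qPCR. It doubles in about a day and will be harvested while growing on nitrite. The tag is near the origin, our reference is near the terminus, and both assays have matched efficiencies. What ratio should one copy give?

Predicting 1 would mean lending your organism another bacterium's replication speed, and a transferred number tends to understate how different its new subject is. Egg-allergen tests show the pattern: recovery measured at high levels overstates recovery of traces, for reasons unknown.

If your forks are slower than assumed, unfinished chromosomes will supply extra origin copies, and one tag could resemble a partial duplication.

We can only suspect this in Nitrobacter, but a long doubling time does not exclude it. A bacterium doubling every 44 hours can give 1.3–1.7, probably for this reason. Please use a single-copy reference within 10 kb of the tag, outside the homology arms and vector, which should give about 1. Include replicate, stage-matched wild type, so that we can measure the native site against both references and establish your actual bias.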